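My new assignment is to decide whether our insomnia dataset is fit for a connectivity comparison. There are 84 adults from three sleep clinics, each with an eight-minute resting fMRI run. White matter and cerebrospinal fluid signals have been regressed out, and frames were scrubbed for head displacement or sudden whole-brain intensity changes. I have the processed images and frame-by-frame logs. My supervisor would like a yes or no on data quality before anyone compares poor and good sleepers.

Mean displacement calculated after scrubbing describes only the frames that survived. Two of my participants could match on it although one lost far more data and has less trustworthy connectivity. My answer therefore has to cover frames scrubbed and proportion retained too, which amount to one test with our identical run lengths.

Clinic by clinic, I'll correlate all three measures with connections among 1,000 fixed random grey matter voxels, then permute participants' values for the nulls. A yes requires each observed density to overlap its null by more than 95%.

Otherwise I'll reopen the denoising, inspect individuals, and exclude broken images, unrepairable normalisations and extremes. For those I'll use retention below Q1 − 3 × IQR or motion above Q3 + 3 × IQR, with IQR meaning interquartile range. If retesting still fails, I can drop the most depleted scans one by one, switching to different denoising if many would go.

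My supervisor gets the before and after overlaps ahead of any sleep analysis. I'll explain that this thinly tested convention screens only for widespread linear dependence.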